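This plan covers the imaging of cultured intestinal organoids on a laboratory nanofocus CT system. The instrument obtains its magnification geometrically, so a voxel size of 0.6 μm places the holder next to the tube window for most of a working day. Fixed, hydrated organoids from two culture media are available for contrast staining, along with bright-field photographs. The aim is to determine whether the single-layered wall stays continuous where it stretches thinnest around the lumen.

The usual first choice would be a stiff holder, a warm-up period and software drift correction. These address movement of the sample as a whole. They leave an organoid exposed to radiant heat all day, and a wall that sags or fades during acquisition could be scored as a gap. Reflective Mylar shielding will therefore be the principal control, applied identically to both groups.

**Preparation.** Confocal images will record lumen shape before contrast staining, which may cause shrinkage. Stained organoids will be placed in just-melted cocoa butter within plastic straws of about 4 mm diameter and left until it solidifies.

**Shielding.** Each straw will receive a few close-fitting layers of Mylar over the organoid. The film reflects radiant heat with little attenuation of the beam. Fastenings will lie outside the imaged field, and clearance from the window will be verified over 360 degrees.

**Acquisition.** Following equilibration, two projections will be recorded at an identical angle several minutes apart. Persistent displacement will prompt additional layers or a longer source distance. Scanning will proceed at 0.6 μm, with overlapping fields for larger organoids.

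**Segmentation.** Walls will be extracted by intensity. Solid cocoa butter is expected to appear homogeneous despite being crystalline, so no texture correction is scheduled. Voids or graininess will be treated only where observed. This expectation will be rechecked if the instrument is run with strong phase contrast.

**Validation.** Walls will be inspected for sharpness, and their identity and any apparent breaks will be checked by histology. Lumens will be compared with the confocal record, and CT volumes will be treated as probable underestimates.

**Uncertainty.** Shielding rests on limited qualitative evidence, with no established optimum for the number of layers. A surplus organoid will be imaged with the film and afterwards without it, since the reverse order could carry heat damage into both scans.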